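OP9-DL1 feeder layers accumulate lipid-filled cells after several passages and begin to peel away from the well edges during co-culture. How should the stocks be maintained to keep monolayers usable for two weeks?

Restart from an early-passage vial, because OP9 cells become adipogenic when overgrown and those stocks rarely recover.

1. Grow them in freshly prepared α-MEM with 20% batch-tested FBS.
2. Split about 1:4 every two to three days, before they exceed 80% confluence.
3. Freeze plenty of early vials, and replace working cultures every four to six weeks, or sooner if fat appears.
4. Start co-cultures at 70 to 80% confluence, and move the haematopoietic cells to fresh feeders every four to seven days through a 40 µm strainer.

If one layer must last the full two weeks, coat wells with 0.1% gelatin and irradiate the feeders, testing around 15 to 30 Gy. Change half the medium gently every three to four days, and fill outer wells with PBS to limit evaporation.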